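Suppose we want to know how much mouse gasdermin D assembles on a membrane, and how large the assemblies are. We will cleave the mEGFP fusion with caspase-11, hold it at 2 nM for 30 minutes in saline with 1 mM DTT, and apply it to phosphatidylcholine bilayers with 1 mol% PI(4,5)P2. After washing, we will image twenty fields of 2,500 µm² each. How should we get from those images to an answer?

A quick brightness histogram would describe the remaining spots while missing any loss in their number. To see why, consider what each measurement contains.

1. A spot with n fluorescent subunits has brightness of about I = nq, where q is the brightness of one mEGFP. Thus n ≈ I/q.
2. An area A holds N = A(ρ + b) spots, where ρ is the density of retained assemblies and b is the background measured with uncleaved protein.
3. Rearranging gives ρ = N/A − b, with A = 50,000 µm² here. Correct for any difference in dilution between samples.

Since ρ appears nowhere in I/q, brightness cannot tell us how many assemblies are missing. Density must come first.

In this system, 1 mM DTT, TCEP or 2-mercaptoethanol lowers ρ, for reasons still unsettled. No calculation recovers those spots, so the main remedy is to dilute and incubate without reductant.

Because findings vary among laboratories, measure ρ and I for halves of one cleaved batch, held for 30 minutes with and without DTT at the same pH. We drop DTT unless the treated half clearly exceeds background and loses nothing in either quantity.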